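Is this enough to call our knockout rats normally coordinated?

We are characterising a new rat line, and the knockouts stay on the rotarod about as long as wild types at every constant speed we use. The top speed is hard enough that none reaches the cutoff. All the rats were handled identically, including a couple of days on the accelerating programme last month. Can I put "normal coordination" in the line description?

Not yet, because last month's runs were practice. Poorly coordinated animals that still learn may close the gap within a few sessions and carry that skill to another programme. Identical handling need not bring identical benefit, and a hard top speed does not exclude compensation.

Put "no detectable difference after previous accelerating rotarod testing" in the description. Then test age-matched rats that have never used the rod, or give yours an unfamiliar challenge, such as rapid reversals, alongside the usual test. The evidence is sparse and comes from mice, so let that check guide your conclusion.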